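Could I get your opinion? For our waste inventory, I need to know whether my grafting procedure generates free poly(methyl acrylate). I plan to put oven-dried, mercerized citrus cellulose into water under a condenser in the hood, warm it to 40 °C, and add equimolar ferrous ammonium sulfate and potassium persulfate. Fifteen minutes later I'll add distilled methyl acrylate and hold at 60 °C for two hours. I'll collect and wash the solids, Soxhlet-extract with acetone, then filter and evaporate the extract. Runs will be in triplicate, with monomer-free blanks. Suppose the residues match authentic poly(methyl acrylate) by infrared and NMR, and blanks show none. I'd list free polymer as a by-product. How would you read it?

The question is only whether free polymer forms, so I am asking what could put convincing poly(methyl acrylate) in the extract if the procedure made none. Acetone extraction relies on the homopolymer dissolving while cellulose and its attached chains stay behind. That holds for cotton or wood pulp, and I see no reason for mercerized citrus cellulose to differ. It might carry residual pectin, waxes or peel compounds, but extractable ones would appear in the monomer-free blanks and would not match the authentic polymer by both infrared and NMR.

Could grafted material escape? Filtration removes fibres, and boiling acetone should not cleave the bonds anchoring the chains. A short, heavily grafted carbohydrate fragment might dissolve, but it is unlikely to explain the whole residue, especially since radicals generated in water readily start free chains in dissolved methyl acrylate. Polymerization during workup also seems a poor explanation, because washing removes most of the monomer and initiator.

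The fifteen-minute delay makes me pause, since ferrous iron reacts quickly with persulfate. However, complete reduction takes two ferrous ions per persulfate, so an equimolar charge should leave roughly half the oxidant available to generate radicals at 60 °C. Weak initiation or oxygen inhibition would in any case lower the yield without creating a false positive. Likewise, polymer lost in the filtrate and washes would make the extract an underestimate, which matters for a mass balance but does not undermine a finding that it is present.

I would read matching spectra and clean blanks as strong evidence that the procedure generates free poly(methyl acrylate). The risk of a false identification looks small, and I am confident you can go ahead as planned and list it as a by-product.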